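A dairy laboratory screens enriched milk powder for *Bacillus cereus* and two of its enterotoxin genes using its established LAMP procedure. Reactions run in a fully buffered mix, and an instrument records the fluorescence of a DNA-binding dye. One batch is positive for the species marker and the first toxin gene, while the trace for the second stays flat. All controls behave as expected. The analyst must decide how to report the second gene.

Report the second gene as not detected. Extra caution is needed when LAMP is read with a pH dye, because a weak reaction can make DNA without releasing enough acid to change the colour. That can affect a single primer set in food extracts, so such assays need validation in spiked food and confirmation of doubtful negatives. Here, however, fluorescence reports the DNA itself, and the signal does not depend on a fall in pH. With valid controls, the flat trace takes its usual meaning, and no second readout is needed.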